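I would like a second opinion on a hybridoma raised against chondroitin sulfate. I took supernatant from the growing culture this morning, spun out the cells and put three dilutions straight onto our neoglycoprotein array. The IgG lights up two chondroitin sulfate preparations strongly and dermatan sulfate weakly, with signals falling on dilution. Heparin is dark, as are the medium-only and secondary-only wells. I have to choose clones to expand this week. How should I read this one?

Dismissing these charged spots as handling artifacts would cost you a promising clone. False binding of that sort arises when IgG is damaged by acid elution or by freezing without a stabilizer. Yours went directly from culture to slide and experienced neither, so it needs no protective additive or damage workup. Subtract background, average replicates and rank the ligands at a nonsaturating dilution. Read the clone as a chondroitin sulfate binder with weaker dermatan sulfate recognition. Expand it, and confirm that preference by competition ELISA as you normally would.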